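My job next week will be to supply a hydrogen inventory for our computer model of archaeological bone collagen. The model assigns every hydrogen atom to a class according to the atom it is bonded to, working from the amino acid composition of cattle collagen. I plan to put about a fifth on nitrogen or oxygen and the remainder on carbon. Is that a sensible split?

A fifth would worry me if I were correcting isotope readings. Gelatinised ancient bone collagen shows only around 6% exchange after online vacuum equilibration for two hours at 60°C, and since labs disagree, I would check the fraction locally with two waters.

But my inventory counts bonds from amino acid composition. A hydrogen on nitrogen or oxygen belongs in that class whether or not it swaps during a particular run, and no instrument reading enters the calculation. I'll assign about a fifth to nitrogen and oxygen, as planned.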